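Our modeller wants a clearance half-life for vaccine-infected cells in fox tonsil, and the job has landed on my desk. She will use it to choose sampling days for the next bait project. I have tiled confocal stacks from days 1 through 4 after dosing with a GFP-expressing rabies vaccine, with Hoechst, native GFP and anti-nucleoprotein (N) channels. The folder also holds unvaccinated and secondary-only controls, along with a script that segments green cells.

Most people would run the script and fit an exponential to its counts. That could make the half-life too short, or produce one where nothing is clearing. GFP matches N on day 1, but from day 2 N accumulates and some strongly stained cells lack fluorescence from the reporter. Demanding both markers loses those cells too.

I will therefore recount before fitting. I will find foci by N, set the cytoplasmic threshold from the controls, and count nucleated cells above it, checking for inclusions and flagging debris or purely phagosomal signal. GFP gets scored afterward. Each animal's density is all N-positive cells divided by the whole surveyed volume, empty regions included.

The shortfall has no established size, so I will calculate the daily fraction f of N-positive cells without GFP. Requiring GFP multiplies density by 1 − f, so a rising f masquerades as decay.

Only if N-based density declines will I fit ln(density) = a − kt over that phase and report ln(2)/k. Because N can persist, I will label this the half-life of antigen-positive cells.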